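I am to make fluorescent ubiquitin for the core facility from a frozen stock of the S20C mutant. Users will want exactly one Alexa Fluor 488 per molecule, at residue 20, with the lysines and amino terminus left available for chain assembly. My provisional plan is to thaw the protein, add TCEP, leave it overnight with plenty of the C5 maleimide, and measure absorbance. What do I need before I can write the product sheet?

First I need a free thiol. This stock may contain disulfide dimer, and I cannot assume TCEP will clear it. Cytochrome b5 T70C stays dimeric after TCEP, perhaps through the way the treatment is run, yet 10 mM DTT reduces it. My overnight reaction would also put dye on the very amines our users need, and absorbance would count that as success.

So I will use 10 mM DTT for 30 minutes at room temperature, desalt thoroughly to keep DTT from consuming maleimide, and go straight into fivefold dye for two hours at room temperature. I will run untreated and desalted samples on a nonreducing gel, where the latter must be essentially all monomer, with the 17 kDa band gone. Wild-type ubiquitin gets labeled alongside and should barely fluoresce. If my yield is low, I will troubleshoot reduction and desalting and leave the reaction alone.

Then I will submit a tryptic digest for tandem mass spectrometry, searching +698.099 and +716.110 Da on cysteine, lysine and the amino terminus. I will release the lot when only Cys20 carries dye.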